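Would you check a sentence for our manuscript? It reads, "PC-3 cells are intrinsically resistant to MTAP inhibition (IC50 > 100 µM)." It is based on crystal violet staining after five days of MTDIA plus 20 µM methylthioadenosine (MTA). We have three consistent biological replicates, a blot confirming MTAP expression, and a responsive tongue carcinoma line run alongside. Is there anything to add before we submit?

Your data support only this: "The IC50 exceeded 100 µM on day 5 with 20 µM MTA, and longer-term sensitivity remains unresolved." Another week can bring a value that high into the nanomolar range. Cells may hold out initially by producing extra MTAP, though causation has not been shown. Your replicates and tongue line cannot rule out such a delay.

To settle the claim, add an experiment lasting at least 12 days. Combine MTDIA, from 1 nM to your present maximum, with 0, 10 or 20 µM MTA, and change the dosed medium every other day. Take viable counts on days 4, 8 and 12, reseeding into bigger dishes to sustain control growth. After accounting for cells withdrawn, express each count as a percentage of the same MTA condition without inhibitor, and read the IC50 at 50%.

Plot IC50 against time, repeating any discordant points. Twelve days is a provisional guide, so keep going if the plot still slopes downward. Write "resistant" only if no response ever emerges, and state the conditions tested.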